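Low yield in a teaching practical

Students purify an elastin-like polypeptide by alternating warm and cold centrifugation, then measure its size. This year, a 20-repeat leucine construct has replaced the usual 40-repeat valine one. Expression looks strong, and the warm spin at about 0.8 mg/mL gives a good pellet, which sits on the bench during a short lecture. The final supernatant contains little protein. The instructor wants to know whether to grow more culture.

Look in the cold pellet first. Unlike the valine construct, a short leucine chain can remain aggregated far below its assembly temperature and sediment with the contaminants. More protein in the same volume may worsen the loss.

Make two main changes. First, warm only until aggregation occurs, spin promptly, and put pellets straight on ice, since room temperature can exceed the transition. Second, resuspend in ice-cold buffer and bath sonicate on ice before the cold spin. Begin with 30 minutes and keep replenishing the ice.

Also allow over 2.5 mL per milligram throughout cycling, which keeps the concentration under 0.4 mg/mL. Simply diluting an existing precipitate may fail.

Spin a small sample and run its pellet and supernatant on a gel. If product still sediments, add cold buffer and sonicate again. Clean, unspun material should measure under about 10 nm by dynamic light scattering at 5 °C.

These figures are only starting points, and not every lab sees this behavior, so rehearse with your construct before class.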